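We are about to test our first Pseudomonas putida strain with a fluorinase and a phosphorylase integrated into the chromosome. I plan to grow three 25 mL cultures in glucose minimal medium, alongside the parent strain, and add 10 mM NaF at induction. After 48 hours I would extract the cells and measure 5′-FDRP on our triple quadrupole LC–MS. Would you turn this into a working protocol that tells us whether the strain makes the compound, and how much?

The essential change is to keep and analyze the medium. That is where 5′-FDRP accumulates in fluoride-fed P. putida. The cell extracts will be close to blank even if your strain works.

Your NaF dose damages membranes within a day, although the growth curve may give no sign of it. Escape from damaged or dead cells is the leading candidate for at least part of the release, with secretion by intact cells another possibility, and losses during handling could lower the pellet signal further.

1. Take 2 mL from each flask before induction and at 2, 24, and 48 hours. Determine biomass at the same times.
2. Centrifuge at 5000 × g for 10 minutes and transfer the supernatant to a fresh tube. This is your most important sample.
3. Give the pellet one wash in 50 mM phosphate buffer and save it for analysis.
4. Extract the cells. A suitable option is 0.5 mL of 60% ethanol with 10 mM ammonium acetate (pH 7.2) at 78 °C for 1 minute, performed three times and pooled.
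5. Process spare pellets spiked with a known amount of 5′-FDRP to measure recovery, and check spiked medium and wash too.
6. Run all fractions with low-range standards. A productive strain gives around 0.1 µg of external product per mg of dry cells, which is under 1 µM at 1 g/L.
7. Add the corrected amounts in medium (M), wash (W), and pellet (P) from the same culture volume. The extracellular share is M/(M + W + P). Where P is too low to quantify, use the quantification limit and state the share as a lower bound.

Call the strain a producer if supernatant 5′-FDRP rises over time and is absent from the parent, even when its pellets show nothing.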